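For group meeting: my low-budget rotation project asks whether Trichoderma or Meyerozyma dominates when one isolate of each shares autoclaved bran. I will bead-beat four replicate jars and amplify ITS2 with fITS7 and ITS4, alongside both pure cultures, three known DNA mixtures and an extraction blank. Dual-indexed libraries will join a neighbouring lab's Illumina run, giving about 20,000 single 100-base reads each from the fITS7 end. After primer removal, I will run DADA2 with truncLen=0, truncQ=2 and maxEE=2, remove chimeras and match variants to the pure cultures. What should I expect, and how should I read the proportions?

Our first worry might be whether 100 bases can separate these fungi, since fITS7 sits in the conserved 5.8S gene. Removing the primer leaves about 80 bases, much of it 5.8S, with a short stretch of ITS2. That could be inadequate for close relatives, but we have a filamentous fungus and a distantly related yeast, which should differ at many positions there. The pure cultures will confirm it. With truncLen=0 we impose no fixed length for trimmed reads to fail, and maxEE=2 should pass most reads this short.

Suppose, then, that Trichoderma takes 80 percent of the reads. Could we get that without it having more DNA in the jar? More ribosomal repeats per unit of DNA or better amplification would do it, but either would also skew our known mixtures, so we would see it. Reagent contamination should appear in the blank, and index misassignment as the wrong fungus in a pure culture. DNA from the bran should be badly damaged by autoclaving and swamped by growth, and wheat sequences would match neither isolate.

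The mixtures cannot tell us whether bead-beating opens yeast cells, hyphae and spores equally, or whether the DNA came from living cells. Those uncertainties could plausibly reverse a narrow lead, though they are much less likely to explain an overwhelming one. They limit what we can say about biomass without undermining a comparison of recovered DNA.

We can go ahead as planned, expecting one main variant per isolate, perhaps with minor variants shared with its pure culture, and ample depth. We will sum each isolate's variants, read its share against the known mixtures and show all four jars as the replicates. A large, consistent excess means dominance of recovered DNA at harvest, while near-even shares or disagreement among jars means no clear winner.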